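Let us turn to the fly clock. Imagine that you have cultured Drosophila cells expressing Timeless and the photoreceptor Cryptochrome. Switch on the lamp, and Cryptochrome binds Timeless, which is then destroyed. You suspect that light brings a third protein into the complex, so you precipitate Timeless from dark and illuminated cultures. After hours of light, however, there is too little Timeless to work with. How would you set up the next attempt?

Shorten the light exposure. Sample over minutes without proteasome inhibitor, find when partners are bound and some Timeless remains, and compare background-corrected partner signal per unit of precipitated Timeless.

Many of you would have added MG-132. Yet that drug can strengthen your bait and control bands while weakening another genuine interaction, so plenty of Cryptochrome would not make a negative trustworthy. The evidence is sparse and comes from a human enzyme. Check for yourselves by running treated and untreated cultures together before discarding any candidate that failed only under inhibition.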